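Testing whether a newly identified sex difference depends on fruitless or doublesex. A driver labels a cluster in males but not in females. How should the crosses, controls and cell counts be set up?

Test each gene in both sexes, keeping one copy of the driver and reporter throughout. Both genes are on the third chromosome, so ideally bring the driver and reporter in on the second, one from each parent, with the mutant alleles over TM6B. Avoid labeling with fru-FLP, which itself reduces fru function.

For fru, cross fruF and fruM separately to fru4-40. Loss of the cluster in fruF/fru4-40 males shows that FruM is necessary, and its appearance in fruM/fru4-40 females shows sufficiency. For dsx, combine two different null alleles and score XX and XY separately, using a Bar-marked Y because both are intersexual. Loss in XY means DsxM promotes the cluster, while gain in XX means DsxF suppresses it. Partial effects of both genes call for a double mutant.

Process wild-type males and females, fruM/fru4-40 males and heterozygous controls in every batch. Keep fruM/+ females as a separate group: fruM is dominant, but over a wild-type allele it may specify only part of a cluster, so check fruM/fru4-40 females before attributing a shortfall to dsx. Driver-independent masculinization in XX tra mutants makes a useful positive control.

Aim for 10 to 15 brains per genotype, aged four to seven days, from at least two crosses. Use a nuclear reporter with nc82, count blind through 1 µm stacks, and average the hemispheres so that each brain contributes one value.

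Missing label need not mean missing cells. If UAS-p35 restores the cluster in females, the cells normally die, though a negative result is inconclusive unless the driver comes on early.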